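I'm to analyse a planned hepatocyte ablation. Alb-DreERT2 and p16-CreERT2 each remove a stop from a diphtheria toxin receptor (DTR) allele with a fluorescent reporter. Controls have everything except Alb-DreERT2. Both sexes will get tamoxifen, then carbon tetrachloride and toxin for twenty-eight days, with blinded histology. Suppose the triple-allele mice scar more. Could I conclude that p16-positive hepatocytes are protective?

I'd be assuming that a process told to stop has stopped entirely. If it merely weakens, the remainder gets attributed to whatever I meant to measure. Reaching studies have this problem: volunteers asked to quit aiming probably keep aiming a little, and that passes for unconscious learning.

My remainder would be read-through of the last stop, across all the hepatocytes where Dre has acted. That is probably why prolonged toxin can scar livers with no Cre at all. Only my experimental group faces it, so even neutral ablation could look harmful. I couldn't claim protection. Nor would dark reporter cells reassure me, since very little DTR can be enough.

I'll ask for our one control to be Alb-DreERT2 plus DTR, lacking p16-CreERT2, on identical tamoxifen, toxin and injury schedules. Leaving out tamoxifen or toxin would conceal the damage. I'll argue for protection only if the triples scar more than those littermates, and note the unmatched knock-in.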